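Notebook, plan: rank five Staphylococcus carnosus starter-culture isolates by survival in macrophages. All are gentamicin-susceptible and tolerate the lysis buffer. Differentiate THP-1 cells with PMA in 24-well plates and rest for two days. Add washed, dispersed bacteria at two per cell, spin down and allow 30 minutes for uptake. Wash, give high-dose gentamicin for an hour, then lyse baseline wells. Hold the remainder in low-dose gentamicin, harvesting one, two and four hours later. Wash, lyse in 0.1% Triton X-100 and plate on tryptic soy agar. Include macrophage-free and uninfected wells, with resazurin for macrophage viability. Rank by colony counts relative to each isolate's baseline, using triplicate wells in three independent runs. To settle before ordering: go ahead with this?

We want differences in colony counts to reflect what happens inside macrophages, so let's trace what else could separate the isolates. Unequal uptake is the first candidate, but each isolate is compared with its own baseline. Dispersing the bacteria limits clumps being counted as single colonies, and two bacteria per cell is unlikely to overwhelm the monolayer.

Gentamicin could mislead us in either direction. Extracellular survivors would inflate counts, but all five isolates are susceptible, and the macrophage-free wells will show whether killing is complete. The drug can also enter cells by pinocytosis and add to intracellular killing. That matters most with prolonged, high exposure, whereas we have one hour at high dose and at most four at low dose. Washing before lysis limits carryover onto the agar, and tolerance of the lysis buffer is already established.

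Could we be losing macrophages instead? Dying or detached cells would expose their bacteria to gentamicin or take them away in the wash, making a toxic isolate look easy to kill. However, S. carnosus lacks the main cytolytic toxins that make this troublesome with S. aureus. The infection is also light and brief, the cells are rested, and resazurin should reveal substantial loss.

That leaves timing. Our baseline falls about 90 minutes after contact, so some killing will already have happened, and we are ranking survival from that point onward. This is inherent in a protection assay and the window is the same for every isolate. For a nonpathogenic organism that we expect to decline, harvests at one, two and four hours give us a reasonable chance of resolving both fast and slow losses.

I'm fairly confident that none of these risks is large enough to distort the ranking unnoticed by the existing controls. We can place the order and go ahead as planned.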